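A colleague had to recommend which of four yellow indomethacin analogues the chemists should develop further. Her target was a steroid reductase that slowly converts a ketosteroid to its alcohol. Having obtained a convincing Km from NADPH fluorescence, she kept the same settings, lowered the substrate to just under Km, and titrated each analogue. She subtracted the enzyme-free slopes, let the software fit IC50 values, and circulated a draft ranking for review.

The ranking should wait, because the Km curve does not show that this assay can measure inhibited rates. Lower substrate and added inhibitor both shrink a small slope, and compounds like indomethacin dim NADPH fluorescence. Blanks can then lose signal faster than complete reactions. Subtraction can give activities below zero or far above 100%, so the order may reflect optics more than potency.

An NADPH calibration at every dose cannot turn a negative rate positive. Extra enzyme is little help if its concentration already approaches the IC50. She should measure the steroid product, which has essentially no background.

1. Verify that the substrate yields one product, and use a pilot time course to choose an interval of linear formation.
2. Set up each dilution series in triplicate, with solvent-matched uninhibited controls and enzyme-free blanks containing analogue.
3. Prewarm for three minutes at 37 °C, start with substrate slightly below Km, and stop after the chosen interval with 200 µL cold acetonitrile.
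4. Add an internal standard such as methyltestosterone and spin down the protein. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
5. Dry the extract and heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
6. Run GC-MS, confirming that substrate and product separate. Calibrate product/internal-standard area ratios against authentic product with 1/x weighting, requiring a signal-to-noise ratio of at least 10.
7. Check that blanks lack product. Calculate v = [product]/time, express it as a percentage of the uninhibited rate, and fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor.

She can then rank the analogues. Support for this approach comes from a single enzyme, substrate and inhibitor, so she should test her own compounds by recording fluorescence and measuring product from the same wells.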